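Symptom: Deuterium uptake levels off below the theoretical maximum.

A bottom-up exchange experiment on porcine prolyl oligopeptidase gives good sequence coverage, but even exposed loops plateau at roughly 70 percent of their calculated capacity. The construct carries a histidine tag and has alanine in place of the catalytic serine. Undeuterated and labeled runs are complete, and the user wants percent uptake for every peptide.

The usual first move is to measure back-exchange with one fully deuterated control, and that is correct here. Paired controls with and without inhibitor matter when an active protease might digest itself in denaturant. This construct lacks its nucleophile, so it cannot.

Incubate it for about three hours at 25 °C in 6 M deuterated guanidine with reductant, at the labeling reactions' deuterium fraction. Quench and digest normally. Divide each peptide's labeled mass gain by its gain in the control and multiply by 100. Fully exchanged loops should then approach 100 percent.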